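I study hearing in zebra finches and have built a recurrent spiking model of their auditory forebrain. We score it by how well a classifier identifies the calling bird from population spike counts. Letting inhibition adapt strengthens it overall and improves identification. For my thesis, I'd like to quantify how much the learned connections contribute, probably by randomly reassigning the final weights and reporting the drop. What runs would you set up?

The essential run uses a network that never learned. Sample its weights from your starting distribution, then multiply inhibition by g_trained/g_initial, where g is the ratio of mean inhibitory to excitatory charge per spike. Play the same calls with plasticity disabled, verify comparable firing statistics, and train a fresh classifier.

Report (trained − matched) / (trained − initial) from held-out accuracies as the share that balance leaves unexplained. It may be tiny even when reassignment ruins identification, because reassignment can leave strongly excited neurons under-inhibited and so exaggerate what the connections contribute.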